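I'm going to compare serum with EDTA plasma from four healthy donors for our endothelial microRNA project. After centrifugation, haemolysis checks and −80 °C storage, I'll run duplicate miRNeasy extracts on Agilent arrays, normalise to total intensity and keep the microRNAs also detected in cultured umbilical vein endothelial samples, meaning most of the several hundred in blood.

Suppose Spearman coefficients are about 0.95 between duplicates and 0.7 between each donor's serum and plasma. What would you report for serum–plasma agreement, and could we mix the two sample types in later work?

Let's suppose we report that serum and plasma disagree, and that turns out to be wrong despite good duplicates and clean haemolysis checks. Which step could have fooled us?

We might suspect the endothelial filter. Removing abundant blood-cell microRNAs that agree in both fluids could narrow the range and lower the correlation. To drag excellent agreement down to 0.7, though, it would have to remove much of the range or leave mostly noise. We keep most of several hundred microRNAs, so most rank relationships survive, and duplicates still reach 0.95 on the retained set. The filter is therefore an unlikely explanation, as the unfiltered coefficient would quickly confirm. Total-intensity normalisation can't be responsible either, because it leaves ranks within a sample unchanged.

Going further back, our duplicates share a collection and a spin, so they can't reveal what happened before extraction. Clotting releases platelet material into serum, while plasma can retain platelets that break on freezing, and haemolysis checks see neither. This could well account for a good part of the gap. However, it would be a real difference between the specimens as we prepare them. It limits how far we generalise to other protocols, without undermining our comparison.

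So we would report moderate serum–plasma rank agreement, with Spearman about 0.7 against technical repeatability of about 0.95, giving the four donors' individual values and the processing conditions. Measurement noise alone is far too small to explain that gap. We would describe the set as microRNAs also detected in endothelial cells, since detection there doesn't establish their origin. We should not mix serum and plasma as interchangeable samples in later work. We should choose one and standardise its preparation, with double-spun, platelet-poor EDTA plasma a sensible choice for an endothelial question.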